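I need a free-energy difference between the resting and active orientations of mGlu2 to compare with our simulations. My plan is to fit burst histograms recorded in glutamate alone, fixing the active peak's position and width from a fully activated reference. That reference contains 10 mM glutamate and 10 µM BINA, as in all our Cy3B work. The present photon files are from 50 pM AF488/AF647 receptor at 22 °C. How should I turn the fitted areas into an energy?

Your reference pairs 10 µM BINA with a donor excited at 488 nm, where BINA adds fluorescent background. That can swallow weak bursts and distort the very peak you intend to fix, passing the error into every fitted area. Subtraction corrects average counts but leaves the noise and the missing events.

Record the reference again with 1 µM BINA, the same solvent fraction and 10 mM glutamate. Bursts should then be distinct, with the receptor still fully reoriented. The size of the interference is not documented, so measure protein-free samples with and without BINA and make sure their rates lie well beneath your search threshold. Also establish that the two doses yield matching active populations on a Cy3B reorientation sensor.

Next, remove background rate × burst duration from each channel's counts, with separate rates for each condition. Fix the active peak from the new reference and fit the glutamate histograms. If two states describe them adequately, calculate ΔG = −RT ln(active area / resting area), with T = 295 K, and report the reference dose alongside it.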